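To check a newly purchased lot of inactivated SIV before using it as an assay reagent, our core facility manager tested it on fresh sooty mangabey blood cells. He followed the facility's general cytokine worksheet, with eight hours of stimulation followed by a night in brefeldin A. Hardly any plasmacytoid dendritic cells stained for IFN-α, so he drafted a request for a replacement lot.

Retest the lot with 10 µg/mL brefeldin A added 2 hours after stimulation, harvesting at 18 hours. Mangabey cells answer this stimulus quickly and then fall quiet, so the worksheet lets much of their interferon escape before any is trapped. Even a good reagent could fail that test. Use blood processed without delay, as a few hours' storage may also suppress the response. How much signal the earlier addition will recover is uncertain, so run the old schedule and a trusted lot on the same draw before contacting the supplier.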